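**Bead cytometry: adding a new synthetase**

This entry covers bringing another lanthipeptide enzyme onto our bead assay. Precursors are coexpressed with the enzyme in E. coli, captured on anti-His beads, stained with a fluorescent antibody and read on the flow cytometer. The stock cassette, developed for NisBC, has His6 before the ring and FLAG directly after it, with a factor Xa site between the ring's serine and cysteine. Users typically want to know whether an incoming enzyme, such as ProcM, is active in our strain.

Most people give the stock cassette a new leader and assume that a promiscuous enzyme will cope with the remainder. This can produce a false verdict of inactivity, because the enzyme acts on the whole tagged core. ProcM can fail on a FLAG-bearing peptide that is a good substrate for NisBC, even with the correct leader.

1. **Review everything after the leader.** Mark clusters of charge near the ring, counting tags and linkers, since each synthetase has its own tolerances.
2. **For ProcM, replace FLAG with HA and retain His6.** This is the most important step, as the more neutral HA can restore cyclization. Run the FLAG cassette in parallel, expecting that it may fail.
3. **Read digested and mock-digested aliquots.** Stain for HA or FLAG as appropriate and report 100 × digested fluorescence ÷ mock-digested fluorescence. A thioether keeps the stained tag on the bead after cleavage, and the ratio allows for differences in antibody brightness.
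4. **Measure the floor.** Omit the enzyme, and separately mutate each ring residue to alanine, because incomplete digestion also leaves fluorescence.
5. **Substitute threonine for serine.** Its dehydrated form is less apt to close unaided, so partial retention of resistance points to catalysis.
6. **Troubleshoot tags first.** If readings sit at the floor, exchange any remaining charged tags before changing the ring or enzyme. Next, try a natural substrate and look for a loss of 18 Da per dehydration. Use fragmentation to establish rings, which do not alter mass.
7. **Retest in the intended fusion.** Context affects modification. For phage, use a linker to the C-terminus of pIII, which keeps the precursor with the cytoplasmic enzymes.

Support for the HA preference is limited. Charge has not been isolated as the cause, and no cutoff is known. FLAG may work with other enzymes or at a greater distance, so compare tags directly in those cases.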